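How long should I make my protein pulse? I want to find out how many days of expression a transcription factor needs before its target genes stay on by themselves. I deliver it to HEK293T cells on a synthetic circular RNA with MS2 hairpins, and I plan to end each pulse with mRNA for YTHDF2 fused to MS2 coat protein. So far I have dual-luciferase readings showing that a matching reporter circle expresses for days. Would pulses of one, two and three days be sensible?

Settle the off switch first, because continuing expression would look like target genes staying on by themselves. YTHDF2 may leave more than half the output, judging from plasmid-derived circles. Try coat protein (MCP) fusions of CNOT7 and DCP1A, which can leave a tenth or less even though circles have no tail or cap. Catalytic role is a poor guide, as inactive CNOT7 still represses and the decapping enzyme DCP2 apparently does not.

Use RNase R-treated, gel-checked circles. Transfect capped, tailed effector mRNA, your hairpin firefly circle and a hairpin-free Renilla circle at 6:1:1, totaling 100 ng per 96-well plate well, a day after seeding 20,000 cells. At 48 hours, divide firefly/Renilla by the same ratio with Flag-MCP. Check that raw Renilla is steady and that repression needs the hairpins.

Then deliver the effector late, as you intend to, and follow the transcription factor itself by western blot. The evidence is limited to luciferase, and shutoff may be incomplete. Space your pulses according to how quickly and how far that protein falls.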